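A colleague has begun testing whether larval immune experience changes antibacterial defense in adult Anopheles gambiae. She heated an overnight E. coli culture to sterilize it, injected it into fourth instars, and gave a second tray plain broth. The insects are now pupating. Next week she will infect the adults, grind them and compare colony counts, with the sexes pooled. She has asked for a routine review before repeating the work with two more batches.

The change that matters most is to make live E. coli the main larval treatment. Sterilizing the culture prevents carryover, but it can also remove the protection, apparently because the stimulus has to last through metamorphosis. Her two groups will probably look alike even if these mosquitoes can respond. Live cells should lower adult loads by roughly three-fifths to four-fifths. The next batches should run as follows.

1. Grow tetracycline-sensitive laboratory E. coli overnight in LB at 37°C. Adjust it to an OD600 near 5 and use it fresh.
2. Deliver 69 nL into the mesothorax of early fourth instars, targeting 34,000 colony-forming units. Plate each inoculum and adjust. Dose equals colonies × dilution factor × injected volume ÷ plated volume, with matching volume units.
3. Run four comparison groups: untreated, sterile LB, culture heated at 95°C for 10 minutes, and 1 µm carboxylate-modified microspheres at 0.2% solids in PBS. The beads supply a lasting stimulus without infection.
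4. Give five-day-old adults a similar dose of tetracycline-resistant E. coli. Homogenize each one after 24 hours and plate on tetracycline, which excludes the larval strain.
5. Reserve unchallenged adults for hemocyte counts and for plating without antibiotic.
6. Complete at least three independent trials with ten or more adults per treatment and sex. Analyze treatment, sex and their interaction, since males carry more bacteria and about half as many hemocytes.

The broth and heated groups should resemble untreated mosquitoes. If both live cells and beads fail, she should check delivery before accepting a negative result. If unchallenged adults retain bacteria or have extra hemocytes, she should report transstadial immune activation, because strict priming requires a return to rest.

The persistence explanation rests on narrow evidence, so her heated group is worth keeping as a check. Killed cells might still work by feeding, within one life stage or in other insects.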